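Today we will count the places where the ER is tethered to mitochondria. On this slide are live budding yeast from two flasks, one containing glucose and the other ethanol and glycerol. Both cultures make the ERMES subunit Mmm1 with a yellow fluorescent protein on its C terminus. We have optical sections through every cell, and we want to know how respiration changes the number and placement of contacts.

Most people would start by marking every yellow dot as a contact. Yet about a quarter of cells with this reporter contain dots that have neither a mitochondrion beside them nor detectable ERMES partners. Growth and average counts can look perfectly ordinary while your map includes false sites.

Instead, put the C-terminal tag on endogenous Mdm12 or Mdm34, and label the mitochondrial matrix in another colour. Step through the sections and count dots touching mitochondria. If you must keep Mmm1, verify each dot that way in both media, ideally adding a second subunit.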